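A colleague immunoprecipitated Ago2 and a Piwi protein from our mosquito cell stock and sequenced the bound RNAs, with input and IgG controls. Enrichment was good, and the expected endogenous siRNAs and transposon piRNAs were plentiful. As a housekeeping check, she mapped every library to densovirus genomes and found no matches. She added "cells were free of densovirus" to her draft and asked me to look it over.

RNAs bound to silencing proteins reflect what the cell has processed and loaded, which need not include every virus it carries. One persistently infected stock can make abundant densoviral piRNAs while another of the same line makes essentially no viral small RNAs. Her enrichment validates the pull-downs, but neither they nor the small RNA input can clear the cells. Evidence on how often infections are missed this way is thin, so she needs to test this stock itself.

I recommended RT-PCR on random-primed cDNA from total RNA, with two viral amplicons, a ribosomal protein gene, and positive and water controls. She should compare untreated, DNase-treated and RNase-treated aliquots. Signal that withstands DNase and depends on reverse transcriptase indicates transcripts, while signal that withstands RNase indicates DNA. Both amplicons should agree.

Meanwhile, the draft should say that no viral small RNAs were detected and infection status is undetermined. A controlled negative would justify "virus not detected." A confirmed positive would mean the cells are infected, however empty the pull-downs are.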